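A plant biologist would naturally assume that the line making the most replacement protein will best correct a knockout. Yet with one Golgi phosphate transporter, native expression stops excessive phosphate release while heavy expression does not, probably because some protein strays to the cell surface. Overproduction can thus make functionally different samples give similar readings.

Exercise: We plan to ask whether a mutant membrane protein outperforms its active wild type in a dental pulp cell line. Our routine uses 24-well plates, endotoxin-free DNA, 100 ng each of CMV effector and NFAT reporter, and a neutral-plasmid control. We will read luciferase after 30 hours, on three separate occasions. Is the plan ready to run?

Solution: The comparison rests on a single condition of prolonged, strong expression, where amount may obscure function. The loaded cells are the counterpart of the overexpressing seedlings. However, the likely trouble here is a response ceiling, so searching for misplaced protein would not settle it. In pre-osteoblasts, wild type can catch a threefold stronger mutant by 24 hours, probably through saturation. Pulp cells might give the same false tie.

The plan first needs a pilot with earlier readings and lower doses. Harvest at about 9 hours, and separately test twofold effector increments from 6 ng at 24 hours, fixing reporter and total DNA. Adopt conditions where both signals clear the control and have yet to flatten, and verify equal protein there by immunoblot.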